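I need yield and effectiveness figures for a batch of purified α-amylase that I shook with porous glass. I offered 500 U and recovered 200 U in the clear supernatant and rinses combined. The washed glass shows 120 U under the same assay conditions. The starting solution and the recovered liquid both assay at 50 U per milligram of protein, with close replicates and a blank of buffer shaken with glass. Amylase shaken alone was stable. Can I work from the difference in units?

Yes, you can. The difference in units misleads when agitation with a carrier inactivates enzyme that stays in solution, because that loss is then mistaken for binding. It shows up as a lower specific activity in the recovered liquid. Yours is 50 U per milligram both before and after contact with the glass, so the unbound amylase is as active as it was at the start, and the ordinary calculation applies.

1. Subtract the recovered activity from the activity offered. This gives 500 − 200 = 300 U removed by binding. You have already included the rinses, so enzyme that was merely held in the pore liquid and washed out is not counted as bound.
2. Divide that difference by the activity offered. The **yield is 300/500, or 60%**.
3. Divide the activity observed on the washed glass by the same difference. The **effectiveness is 120/300, or 40%**.
4. Divide the 120 U by the mass of glass to obtain the activity per gram, and state whether you used wet or dry mass. This tells you how much catalyst to weigh into a reaction.
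5. Carry the scatter of your replicate assays through to the final figures, and give the substrate, temperature and pH with them.

The yield tells you that three fifths of the amylase went onto the glass. The effectiveness tells you that this portion works at two fifths of the rate it would have in free solution under your assay conditions. Your liquids were clear, so there is no sign that precipitation contributed to the loss.

In your methods section, say that yield was calculated from activity depletion and that the specific activity of the unbound enzyme was unchanged. You need no correction or further experiment to report this batch, and these readings give you no reason to reduce the shaking speed.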